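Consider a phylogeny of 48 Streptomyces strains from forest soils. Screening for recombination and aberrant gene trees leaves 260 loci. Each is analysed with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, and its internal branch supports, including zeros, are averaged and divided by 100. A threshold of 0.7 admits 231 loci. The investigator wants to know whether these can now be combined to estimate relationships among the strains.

The command shows that these scores are SH-aLRT supports from IQ-TREE, calculated under a model selected for each locus. A threshold of 0.7–0.75 is a reasonable starting point for exactly this kind of score, so the investigator can proceed.

A pass rate near nine in ten would call for rescoring if the trees had come from FastTree. Its SH-like supports tend to be considerably higher, and a threshold borrowed from IQ-TREE can then admit weak loci wholesale. No such transfer has occurred here. The `-fast` option shortens IQ-TREE's tree search, while the support statistic remains IQ-TREE's own, and there is nothing to recalibrate.

The 231 loci are therefore concatenated after the customary look at the score distribution. The tree is inferred in IQ-TREE with model selection and several independent searches, then compared with one from all 260 loci. Because the sets overlap so heavily, close agreement is expected and adds little evidence. The methods section should state the program, the models, the 0.7 threshold and the retention of 89% of loci.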